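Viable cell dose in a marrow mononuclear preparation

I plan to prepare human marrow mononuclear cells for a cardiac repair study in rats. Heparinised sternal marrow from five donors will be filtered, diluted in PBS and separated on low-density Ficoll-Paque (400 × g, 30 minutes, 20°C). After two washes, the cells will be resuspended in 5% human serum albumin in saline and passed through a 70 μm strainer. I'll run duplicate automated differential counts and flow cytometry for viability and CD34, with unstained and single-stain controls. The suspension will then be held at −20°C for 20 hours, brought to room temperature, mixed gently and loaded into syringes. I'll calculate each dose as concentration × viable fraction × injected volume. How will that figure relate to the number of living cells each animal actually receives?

Let's follow the cells from marrow to rat. We lose some on the filter, send most granulocytes and red cells through the Ficoll, and leave more behind in the washes and strainer. All of that happens before we count, so it lowers our yield without distorting the dose. At the cytometer, concentration × viable fraction fairly describes the tube.

Then we hold that tube at −20°C for 20 hours. Saline with albumin freezes at roughly −0.6°C, so we should expect ice. As it grows, the cells are crowded into brine approaching thirty times its original concentration. They dehydrate, their membranes are damaged, and slow thawing adds further injury. Could the albumin protect them? It helps a little, but it doesn't enter cells or appreciably limit the salt concentration as DMSO does. A small tube might stay supercooled, but we can't rely on that.

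After thawing, our counted cells have largely become dead cells, debris and released DNA, which traps survivors in clumps. Settling and sticking in the syringe cost us a few more, though little beside the freezing loss. Our formula sees none of this, because both measurements came earlier.

So the calculated figure will greatly overstate the living dose, plausibly by tenfold or more as a rough estimate, and some rats may receive almost no viable cells. We should inject fresh cells, validate an overnight hold at about 4°C, or cryopreserve with DMSO and controlled cooling. In each case, we should repeat both the count and the viability measurement just before loading the syringes.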